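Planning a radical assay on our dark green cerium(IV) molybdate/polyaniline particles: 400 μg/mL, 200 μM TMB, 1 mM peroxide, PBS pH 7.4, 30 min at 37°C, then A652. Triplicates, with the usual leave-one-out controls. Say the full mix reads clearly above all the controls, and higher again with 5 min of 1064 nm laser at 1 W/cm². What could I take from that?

My first thought is that these particles could give you A652 on their own. Dark green polyaniline absorbs there, probably appreciably at 400 μg/mL, and cerium(IV) can oxidise TMB without peroxide. But your leave-one-out set already measures both. The no-TMB wells show the particles' absorbance and scatter, and the no-peroxide wells contain that same background plus any direct oxidation. The particle loading is the same as in the full mix, so neither explains a clear excess over those wells. Peroxide and TMB alone react slowly, and your no-particle wells cover that small contribution.

The extra signal therefore needs particles, peroxide and TMB together. That is what you'd expect if the particles activate peroxide, although TMB reports oxidation without identifying the oxidant, so naming hydroxyl radicals specifically would take something like spin-trap EPR. The further rise with the laser also makes sense, since polyaniline absorbs at 1064 nm and the resulting warmth should speed the reaction.

I'd plot the triplicates beside the controls, with the matching particle background subtracted. You could then say that the particles show peroxidase-like activity at pH 7.4, consistent with generating reactive oxygen species from peroxide, and that 1064 nm irradiation increases TMB oxidation in that mixture, most likely through photothermal heating.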